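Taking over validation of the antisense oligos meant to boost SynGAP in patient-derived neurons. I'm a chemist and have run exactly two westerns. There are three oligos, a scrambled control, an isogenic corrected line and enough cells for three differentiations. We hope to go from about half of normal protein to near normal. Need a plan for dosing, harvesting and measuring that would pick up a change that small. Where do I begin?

Begin by proving your western can see the change, before spending a differentiation. Using spare neuronal lysate, run patient, corrected and a 1:1 mix in triplicate, plus a 2.5 to 20 µg dilution series. You should resolve roughly 50, 75 and 100%.

1. Use the first differentiation to test each oligo at 1, 3 and 10 µM by free uptake, with matched scrambled doses and untreated patient and corrected cells. Aim for three wells each.
2. Start once SynGAP is readily detectable, often around week four. Replenish at medium changes and harvest after 10 to 14 days so protein can accumulate. Keep sister wells for RT-qPCR and viability.
3. Lyse directly in 2% SDS buffer, since mild detergents leave synaptic SynGAP behind. Measure protein by BCA.
4. Load within your linear range on a 7.5% gel and wet transfer. Use a knockout-validated antibody recognizing all isoforms, quantify fluorescently near 140 kDa, and normalize to total protein. Put both controls on every gel, and check PSD-95 for maturity differences. If you see several SynGAP bands, also measure each separately, since an unchanged band can mask a rise in another. This may not apply to SynGAP, so check in the first differentiation and fix your readout then.
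5. Confirm the best oligo and dose in the remaining two differentiations. Average wells within each, as your n is three.

If the pilot stays noisy after practice, ask a core for capillary immunoassay or targeted mass spectrometry. Freeze lysates in aliquots so that option stays open.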